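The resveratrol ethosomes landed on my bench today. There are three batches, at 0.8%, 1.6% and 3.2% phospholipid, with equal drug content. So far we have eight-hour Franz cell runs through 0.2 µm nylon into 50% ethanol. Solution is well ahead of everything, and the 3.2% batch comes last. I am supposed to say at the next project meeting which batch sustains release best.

Naming the 3.2% batch now could credit the vesicles for something the nylon did. Lipid-rich vesicles may associate with a membrane enough to make the fastest batch look slowest. The solution's big lead is no comfort, because interference would enlarge it. Even an identical solution rate on another membrane would settle nothing.

So I'll put all three batches on nylon and 0.2 µm PTFE, six cells apiece, plus equally concentrated resveratrol in the ethosomes' solvent. Both materials get an hour's soak in receptor medium.

From sampling-corrected release plotted against root time, I'll take the linear slope for rate and square the horizontal intercept for lag. Every disc then gets cut up, sonicated for 15 minutes in ethanol and assayed.

What I most need is each batch's PTFE-to-nylon rate ratio, with its confidence interval. Agreement at 0.8% won't excuse disagreement at 3.2%. If nylon is slower, starts later and keeps more drug, I'll abandon it. I can't assume the faster membrane is accurate, though, so I'll also look for lipid in the receptor.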